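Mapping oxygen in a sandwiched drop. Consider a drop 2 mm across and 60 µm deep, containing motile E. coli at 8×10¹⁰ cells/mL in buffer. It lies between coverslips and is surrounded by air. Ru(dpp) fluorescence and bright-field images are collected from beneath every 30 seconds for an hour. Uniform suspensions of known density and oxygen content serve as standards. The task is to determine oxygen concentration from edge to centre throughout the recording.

Oxygen penetrates only about 300 µm here. Deeper in, cells lose motility and settle into a scattering layer, whose dimming effect masquerades as oxygen. Uniform standards cannot reliably correct for this, even at matched density.

Delineate the core in every bright-field image, confirm immotility at high magnification, and report the area as anoxic by inference. In the motile shell alone, apply c/c_sat = (F₀/F − 1)/(F₀ − 1), where F and F₀ are the background-corrected sample and anoxic signals divided by the air-saturated signal. Values should fall to about zero at the core boundary.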